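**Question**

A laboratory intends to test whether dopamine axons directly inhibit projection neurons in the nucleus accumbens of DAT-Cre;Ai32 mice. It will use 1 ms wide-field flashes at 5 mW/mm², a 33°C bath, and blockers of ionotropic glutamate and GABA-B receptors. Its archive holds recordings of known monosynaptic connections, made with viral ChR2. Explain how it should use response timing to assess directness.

**Model answer**

The obvious concern, a relay through glutamatergic excitation, is dealt with by the blockers.

The difficulty is that the test and the available reference are set off by different means. Measured delay includes the time taken to initiate a signal, as well as the time to transmit it. Slow but dependable initiation makes every response late without making any less predictable.

Initiation here means bringing axons to threshold, which probably takes longer in Ai32 mice because they express less ChR2. Against the archive, a direct connection could look slow enough to contain another synapse.

With strong, brief, wide-field light, a direct connection in reporter mice can have a longer latency while keeping similarly low jitter. The laboratory should therefore record an established monosynaptic connection using Ai32, with the same light and temperature. For both connections, it should time current onset from flash onset in individual sweeps, then compare per-cell means and standard deviations separately. Matching latency and low jitter would support direct transmission. High jitter should not be excused as a property of the reporter: it calls for varying the light power and considering polysynaptic recruitment.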